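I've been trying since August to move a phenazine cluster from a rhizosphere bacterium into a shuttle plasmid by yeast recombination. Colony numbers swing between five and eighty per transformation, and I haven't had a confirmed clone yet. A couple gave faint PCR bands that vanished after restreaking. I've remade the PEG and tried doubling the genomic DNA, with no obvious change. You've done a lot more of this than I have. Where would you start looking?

I'd start by finding out whether the yeast are reliably competent, because the swing in colony numbers suggests they aren't, and your colonies may be mostly empty vector. The vanishing bands were probably leftover genomic DNA on the plate, so always restreak before screening.

Run one experiment with four transformations: 10 ng of a circular yeast plasmid, cut vector alone, cut vector plus genomic DNA, and cut vector plus a short PCR fragment ending in both homology arms. A poor circular control means competence is the problem. Similar counts with and without genomic DNA suggest background. If the short fragment fails despite good competence, suspect the arms, and if it works, suspect the genomic DNA.

For competence, use spheroplasts if you've been using lithium acetate. Harvest at the same density each time and titrate the Zymolyase, stopping when the OD in 2% SDS is three to five times lower than in sorbitol. You want at least hundreds of colonies from that control.

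For background, redigest and gel purify the vector. Without counterselection, only a few percent of colonies may be correct, so screen 100 to 200 in pools of ten, or move to a URA3 and 5-FOA vector such as pCAP03. Its usual 50 bp hooks may recombine poorly, so if you rebuild, consider arms of about 1 kb. These won't fit between the ADH1 promoter and URA3, so put them on either side of the whole cassette and cut between promoter and gene, which keeps reclosed vector sensitive to 5-FOA. Sequence the arms too, checking that they match your own isolate and face the right way after cutting. Confirm that the vector has its own yeast origin, since GC-rich inserts often can't supply one.

More genomic DNA won't help if it's sheared or the targets lie far from any ends. Make a gentle, fresh prep, cut just outside the cluster with a restriction enzyme or Cas9, and use 1 to 2 µg with about 0.5 µg of vector.

That said, a core phenazine operon is only about 7 to 10 kb. If yours is similar, I'd amplify it now as three or four pieces with 60 to 80 bp overlaps, assemble those in yeast, and sequence the whole plasmid. That's probably your fastest route.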